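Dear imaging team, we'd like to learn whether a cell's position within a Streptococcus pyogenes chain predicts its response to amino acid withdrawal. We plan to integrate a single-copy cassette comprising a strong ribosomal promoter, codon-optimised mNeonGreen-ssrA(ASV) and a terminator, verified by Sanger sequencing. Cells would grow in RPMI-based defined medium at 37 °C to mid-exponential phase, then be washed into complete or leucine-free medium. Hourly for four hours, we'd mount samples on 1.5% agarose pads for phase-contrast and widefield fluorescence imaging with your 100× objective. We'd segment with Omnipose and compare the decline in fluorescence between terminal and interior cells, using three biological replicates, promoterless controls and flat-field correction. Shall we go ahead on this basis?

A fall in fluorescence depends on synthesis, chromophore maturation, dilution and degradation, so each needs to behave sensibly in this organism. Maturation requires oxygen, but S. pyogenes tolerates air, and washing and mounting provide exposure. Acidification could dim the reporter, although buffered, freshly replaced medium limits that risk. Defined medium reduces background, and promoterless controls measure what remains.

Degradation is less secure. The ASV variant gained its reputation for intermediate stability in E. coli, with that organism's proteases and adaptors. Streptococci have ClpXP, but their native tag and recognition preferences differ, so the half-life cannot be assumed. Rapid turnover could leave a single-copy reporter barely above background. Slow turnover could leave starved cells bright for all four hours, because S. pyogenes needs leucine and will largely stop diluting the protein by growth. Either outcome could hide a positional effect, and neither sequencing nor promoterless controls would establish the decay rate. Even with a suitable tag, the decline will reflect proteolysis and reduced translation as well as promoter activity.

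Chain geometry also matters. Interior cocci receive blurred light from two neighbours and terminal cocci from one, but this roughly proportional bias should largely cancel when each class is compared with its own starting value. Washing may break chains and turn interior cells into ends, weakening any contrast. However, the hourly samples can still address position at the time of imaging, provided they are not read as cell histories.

The open question is therefore which way the tag is likely to err, since that decides what to build. General principles do not settle it, and an intermediate half-life with a strong promoter would seem to leave ample signal. What is known comes from an experimental test of these tags in S. pyogenes. ASV leaves single-copy mNeonGreen almost invisible by widefield microscopy, far dimmer than its decay rate would suggest, for reasons that remain unknown. LDD, usually treated as a stable control, keeps cells clearly visible and still loses roughly half its fluorescence over three hours once translation stops. This rests on one strain and promoter, and decay during starvation may differ.

For this experiment, ASV would probably start too close to background for any decline to be measured, let alone a difference between chain positions. Hourly sampling for four hours does not need its extra speed.

Build the reporter with the full S. pyogenes ssrA tag ending in LDD instead. Then run one short check at 100× and about 300 ms exposure, confirming that growing cells stand well above the promoterless strain and fade after a translation block. Proceed with leucine withdrawal once both hold, expecting cells to dim without going dark.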